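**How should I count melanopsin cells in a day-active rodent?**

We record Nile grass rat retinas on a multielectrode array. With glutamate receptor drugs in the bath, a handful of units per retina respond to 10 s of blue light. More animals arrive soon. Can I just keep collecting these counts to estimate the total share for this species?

That probably counts mainly M1 cells, missing those whose melanopsin only boosts synaptically driven spiking. Start each new recording drug-free, alternating melanopsin-rich and melanopsin-poor steps that match for your species' cone opsins and both saturate rods. Score cells whose late or post-stimulus rate is higher for the rich spectrum (p < 0.0025) without a corresponding onset rise. Finish with blockade, and take the union as your putative population, because few cells pass both. The evidence comes from mice and is mixed between labs, so verify your matching and, where available, test melanopsin-deficient tissue.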